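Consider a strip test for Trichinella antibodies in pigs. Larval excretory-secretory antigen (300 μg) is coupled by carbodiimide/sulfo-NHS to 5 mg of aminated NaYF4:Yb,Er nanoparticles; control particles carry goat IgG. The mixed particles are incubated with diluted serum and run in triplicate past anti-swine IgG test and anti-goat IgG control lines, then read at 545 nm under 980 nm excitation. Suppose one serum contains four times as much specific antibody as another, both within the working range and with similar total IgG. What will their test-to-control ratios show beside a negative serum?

I start with what the coupling reagents do besides attaching antigen. With aminated particles, carbodiimide activates the antigen's own carboxyl groups, so it can also cross-link the proteins and alter some epitopes. To erase the response, it would have to destroy most of the sites recognised by a polyclonal serum. That is unlikely for a mixture rich in both peptide and glycan epitopes, and any partial loss affects both sera equally.

Next, the anti-swine line captures ordinary pig IgG as well as antibody bound to particles. Free IgG will compete and could reduce the signal considerably. However, the two sera have similar total IgG and both lie within the working range, so this competition should not erase or reverse their difference.

I also wonder whether the goat IgG on the control particles is entirely inert. Anti-swine antibody could cross-react with it, adding test-line background, while pig IgG could occupy some anti-goat sites. These effects should be similar across sera at the same dilution, and the negative serum reveals the background. They would have to overwhelm specific binding to change the order, which is inconsistent with a usable working range.

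I expect the negative serum to give a low background ratio, the weaker positive a higher one, and the serum with four times the antibody the highest, with broadly similar control lines. The two positive ratios need not differ exactly fourfold. Background and curvature in the binding response will probably make the gap smaller, so I would use a calibration curve to recover relative concentrations.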